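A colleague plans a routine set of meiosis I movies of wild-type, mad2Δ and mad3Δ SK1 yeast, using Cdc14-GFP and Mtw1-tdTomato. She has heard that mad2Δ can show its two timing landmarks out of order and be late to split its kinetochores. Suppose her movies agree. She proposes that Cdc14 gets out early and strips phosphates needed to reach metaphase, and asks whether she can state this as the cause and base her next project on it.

She can offer it as a hypothesis, but she cannot state it as the cause.

The effect itself is solid. In SK1 meiosis I, cells lacking Mad2 often let Cdc14 out of the nucleolus while the kinetochores are still in one cluster, and they take longer to go from reclustering to splitting. Since mad3Δ does neither, she can attribute both to a Mad2 function that Mad3 does not share.

The order of events does not show that Cdc14 produces the delay, however. A biorientation defect could instead make splitting a late sign of metaphase, and her movies would look much the same.

She should report the time from reclustering to splitting by itself, because the shorter total to release conceals the delay. She should plot release time minus splitting time for each cell, with negatives retained, and score mad2Δ anaphase I by bulk Rec8 loss in a Rec8-GFP sister strain.

The paper should say that early Cdc14 release "may contribute" to the delay, and the next project should be designed to test that idea.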